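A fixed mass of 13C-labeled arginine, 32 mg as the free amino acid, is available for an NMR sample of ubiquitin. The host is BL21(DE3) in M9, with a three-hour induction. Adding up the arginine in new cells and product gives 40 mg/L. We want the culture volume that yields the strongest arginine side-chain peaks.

Signal is proportional to volume V times labeled fraction f. With label mass m at concentration c, V = m/c, so signal scales as m × f(c)/c.

The consumption estimate assumes that feedback inhibition makes f nearly one at 40 mg/L. Actually, f is sigmoidal, remaining low there and exceeding 0.85 at 80–120 mg/L. Doubling c to 80 mg/L therefore more than doubles f, outweighing the lost volume. Hence V = 32/80 = 0.4 L.

Results vary between laboratories, so verify f against unlabeled protein by HSQC.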